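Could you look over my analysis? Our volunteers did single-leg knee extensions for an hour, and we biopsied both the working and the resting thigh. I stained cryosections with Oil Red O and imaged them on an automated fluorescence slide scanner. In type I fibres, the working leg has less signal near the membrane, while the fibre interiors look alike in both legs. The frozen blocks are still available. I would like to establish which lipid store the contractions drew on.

Cut more sections before naming a store. Oil Red O shifts signal towards the fibre edge and can make fibre-wide depletion look peripheral, possibly because its background hides droplets and it stains membrane lipids. Your resting leg cannot control for a central loss that the dye fails to register, and automated scanning will not recover it.

1. Mount fixed sections from both legs on one slide, and label fibre type and laminin.
2. Apply BODIPY 493/503 for 20 minutes in darkness. Image within about a day, exciting at 488 nm and recording your emission window.
3. Start with at least 13 fibres per type per biopsy, and divide each into a 2 µm rim and a centre. Repeat with a 5 µm rim.
4. Using uniform thresholds, calculate 100 × stained area / region area, then test the region-by-leg interaction.

If the centre also loses lipid, abandon the peripheral-only reading. Evidence favouring BODIPY is limited, so check a decisive result by electron microscopy. Until then, report reduced peripheral staining and state that central depletion may have been missed.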